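Spectral fitting is meant to measure the brain chemical GABA by dividing a magnetic resonance signal among known shapes. When macromolecules have no shape of their own, GABA's can spread, probably claiming their signal and overstating its own, with little left over to warn anyone.

Dye calibration can mislead just as quietly. Assuming too much sodium and chloride permeability narrows the voltages calculated for a cell, so a voltage-sensitive dye's fitted sensitivity grows to compensate. Each fit stays tidy by distorting what it measures.

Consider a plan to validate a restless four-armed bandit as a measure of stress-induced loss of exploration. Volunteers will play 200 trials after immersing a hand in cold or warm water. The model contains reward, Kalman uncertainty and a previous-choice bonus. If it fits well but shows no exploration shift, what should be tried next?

The imposed element here is one-trial perseveration. Longer repetition, like the macromolecules, has no component, and the exploration weight compensates as the dye's sensitivity does. It falls, because recently used arms are the least uncertain. If stress weakens repetition, that bias eases and could offset a true decline, so a useful task might be discarded.

Refit before changing the stressor, since a previous-choice bonus can be an inadequate control. Use a trace, initially zero, with H ← H + α(c − H), where c is one for the chosen arm and zero for the others. Allow stress to shift both α and the trace's weight. Then cross-validate Kalman uncertainty against a count of distinct arms tried since each was last selected, which can fit equally well or better.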